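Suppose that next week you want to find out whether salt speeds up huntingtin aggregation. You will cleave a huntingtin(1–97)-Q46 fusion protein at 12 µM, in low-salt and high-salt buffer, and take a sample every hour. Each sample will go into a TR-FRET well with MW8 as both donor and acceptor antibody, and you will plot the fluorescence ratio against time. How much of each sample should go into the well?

The usual instinct is to dilute to about 10 nM to avoid antigen excess, and that will give you two flat lines even when both tubes are full of aggregates. This assay detects nothing below roughly 40 nM, counted as monomer equivalents. At 1 µM, it follows aggregation all the way to the plateau.

So plan on several hundred nanomolar to 1 µM in the well, and try 500 nM first. Dilute each sample twelvefold, then combine 10 µl with 10 µl of antibody mix. Scale the antibodies to that volume as well. A recipe with 1 ng MW8-terbium and 10 ng MW8-d2 in 6 µl becomes about 3.3 ng and 33 ng in 20 µl. Read after an hour at room temperature.

What about antigen excess? Nobody has established where it begins, so include a twofold series of finished aggregates from 2 µM to below 10 nM. If dilution raises the signal, stay below that peak. Then compare your two buffers at one concentration, high in the proportional part of the curve.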